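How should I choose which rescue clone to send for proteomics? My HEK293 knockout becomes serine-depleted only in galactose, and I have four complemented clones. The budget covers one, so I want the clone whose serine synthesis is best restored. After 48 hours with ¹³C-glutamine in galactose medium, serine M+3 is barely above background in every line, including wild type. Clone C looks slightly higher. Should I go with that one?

Serine can only inherit the label that reaches its precursor, and glutamine delivers very little to 3-phosphoglycerate (3-PG), even over days. Clone C's lead could easily be noise, so measure again before spending the money.

Keep the clones, knockout and wild type on unlabeled galactose for about three days. Leave that medium in place, add a small volume of [U-¹³C₆]glucose, and extract at 10 and 30 minutes, each in triplicate. Pilot the lowest dose that labels 3-PG well. Glucose gets there quickly, whereas galactose is slow, and a block acquired over days can persist through the pulse.

For 3-PG, phosphoserine and serine, calculate M+3/(M+0 + M+1 + M+2 + M+3) from natural-abundance-corrected intensities. Confirm that 3-PG is well and similarly labeled. Where it differs, divide the product fractions by it as a rough adjustment.

Provided the knockout still falls below wild type, pick the clone closest to wild type. You are ranking how the cells use new glucose, with an assay that is not widely validated, so confirm that the winner's unpulsed pools have recovered too.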